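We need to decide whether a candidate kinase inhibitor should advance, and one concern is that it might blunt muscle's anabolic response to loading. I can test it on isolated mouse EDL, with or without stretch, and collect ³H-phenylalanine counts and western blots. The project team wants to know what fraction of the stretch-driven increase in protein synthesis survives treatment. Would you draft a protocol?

Run the whole experiment in high-glucose DMEM (25 mM glucose). Conventional Krebs-Henseleit buffer, even fortified with glucose and 1× MEM amino acids, can permit mTOR activation without a measurable synthesis increase. You would have persuasive blots but no response for your compound to inhibit.

The evidence is from one laboratory, a small response in buffer remains possible, and nobody knows which ingredient matters. Pilot with vehicle, confirm that stretch raises incorporation, and use that effect and its variance to set animal numbers. Should signaling alone rise, investigate the medium first.

1. Assign resting and stretched muscles to both vehicle and compound.
2. Mount at optimal length, roughly 13.5 mN passive tension, in 37 °C DMEM under 95% O₂/5% CO₂.
3. Preincubate for 30 minutes. Refresh the medium, including treatment, every 30 minutes.
4. Stretch intermittently by 15% for 90 minutes, leaving controls at optimal length.
5. Label for the final 30 minutes with 10 µCi/mL ³H-phenylalanine and 2.7 mM total phenylalanine, including DMEM's own 0.4 mM. Keep a medium sample.
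6. Rinse three times in ice-cold PBS, homogenize in 10% trichloroacetic acid, and wash the pellet at least five times. Dissolve it in 0.15 M NaOH for one hour at 55 °C.
7. Compute synthesis as A/(B × t), with A in cpm/mg protein, B in medium cpm/nmol phenylalanine, and t equal to 0.5 hours.
8. Blot parallel muscles incubated identically for p70S6K Thr389 and 4E-BP1 Ser64, verifying that 150 nM rapamycin abolishes their responses. S6 phosphorylation and p70S6K Thr421/Ser424 can respond despite rapamycin. Report total 4E-BP1 separately, because a fall inflates ratios.

Finally, divide the stretched-minus-resting synthesis difference under compound by that under vehicle, and report the fraction with its uncertainty. Each treatment needs its own resting control because an inhibitor may lower the baseline while sparing the response.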